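Reading quickly, I'd take unchanged binding after a thymine-to-uracil swap to mean that a protein ignores the methyl group removed from its DNA site. Yet the methyl can matter. The complex probably shifts shape and recoups the energy elsewhere, and comparing cytosine with methylcytosine can expose the contribution.

My immunology reading runs the same way. Certain adjuvants stall T cells in mouse cell co-cultures by inducing both nitric oxide and prostaglandin E2. Blocking nitric oxide alone hardly helps, since the prostaglandin goes on suppressing. In each case, a steady readout conceals the removal of something important.

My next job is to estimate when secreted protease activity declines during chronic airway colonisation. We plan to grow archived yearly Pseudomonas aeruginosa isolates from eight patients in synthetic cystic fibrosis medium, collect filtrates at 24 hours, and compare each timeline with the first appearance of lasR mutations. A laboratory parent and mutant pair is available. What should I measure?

Here too, one outcome has several possible sources, so whichever remain could cover for those lost. LasR-controlled enzymes correspond to the methyl or the nitric oxide, and hide powder digestion to binding or suppression. Other proteases may provide the cover, though that is untested. With hide alone I could date the decline too late, or never see it.

Unlike the immunologists, I have no identified second route to block, so I need a different test. Analogy can't choose it. The known point, on limited evidence, is that hide can overlook clinical lasR mutants despite passing laboratory controls, whereas casein and elastin degradation fall by roughly two-thirds or more. I'll run density-matched filtrates on skim milk agar and Elastin-Congo Red, convert readings to relative activity with wild-type dilutions, and date each decline from the first isolate that is low on both.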